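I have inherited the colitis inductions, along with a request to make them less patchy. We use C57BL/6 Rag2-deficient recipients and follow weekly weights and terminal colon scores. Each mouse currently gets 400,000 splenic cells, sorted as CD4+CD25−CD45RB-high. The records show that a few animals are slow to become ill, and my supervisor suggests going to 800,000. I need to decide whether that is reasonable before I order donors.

Most people would simply double the dose and expect at least as much disease. Is there a reason not to? Doubling can prevent colitis with CD25-depleted whole spleen, where about 6 million conventional CD4 cells, B cells and residual Foxp3+ cells together rebuild regulation. But my cells are sorted CD4 cells, so essentially no B cells go in, and the recipients make none. I will order donors for 800,000 cells per mouse and weigh and score as usual. Onset may not get faster, but I have no reason to expect protection.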